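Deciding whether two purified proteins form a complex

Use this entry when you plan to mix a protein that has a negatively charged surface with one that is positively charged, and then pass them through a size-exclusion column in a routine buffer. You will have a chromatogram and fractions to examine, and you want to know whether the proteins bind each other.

Separate peaks in routine buffer do not exclude binding, because salt weakens charge attraction. Modest reductions can also fail: adenovirus C5 hexon retains human lactoferrin at 5 mM NaCl but largely releases it at 10 mM. Other pairs need their own comparison.

Dialyze both partners into 20 mM HEPES, 5 mM NaCl, pH 7.2, avoiding phosphate and salty additions. Combine them with a twofold molar excess of the smaller, and leave for five minutes on ice. Stop if they aggregate. Otherwise, run the mixture and each partner alone in this buffer and in your routine one.

If a peak disappears, do not assume binding. Free basic protein can stick to the resin, so look for it in a high-salt wash and re-equilibrate. Accept only co-elution verified by SDS-PAGE.

When both buffers give co-elution, stay with routine salt. When neither does, try a solution assay. When only 5 mM does, confirm without resin at low salt, which still won't establish physiological relevance. Then increase NaCl in small steps and work below the pair's limit.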